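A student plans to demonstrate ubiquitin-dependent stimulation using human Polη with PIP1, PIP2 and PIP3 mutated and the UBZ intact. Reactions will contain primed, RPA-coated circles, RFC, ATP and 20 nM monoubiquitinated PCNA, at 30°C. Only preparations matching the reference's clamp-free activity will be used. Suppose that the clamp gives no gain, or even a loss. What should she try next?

Model answer: Dead enzyme is the obvious worry, but matching basal activity excludes it.

The weakness is that a secondary contact is being asked to work with every primary contact gone. Such a contact may only strengthen an existing interaction, while the partner itself still occupies space on the substrate. Here the UBZ has no PIP box to support it, and the loaded ring probably hinders access to the primer end. Making fresh protein would waste a sound preparation.

The triple mutant normally extends less with either form of PCNA than without a clamp, and UBZ-dependent stimulation requires at least one PIP box. She should therefore switch to a construct retaining PIP1 or PIP3 along with the UBZ, expecting a marginal gain with PCNA and a clearer one with monoubiquitinated PCNA. She should include wild type to confirm loading, and keep the triple mutant as a control whose two clamp lanes should both fall below its no-clamp lane.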